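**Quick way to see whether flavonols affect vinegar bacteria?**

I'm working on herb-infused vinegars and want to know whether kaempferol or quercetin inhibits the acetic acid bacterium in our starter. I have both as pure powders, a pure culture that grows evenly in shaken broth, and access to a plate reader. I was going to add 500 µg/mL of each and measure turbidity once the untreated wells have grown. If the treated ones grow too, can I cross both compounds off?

Not from that dose alone. In Staphylococcus aureus broth cultures, both compounds have a narrow effective range: go two to four times above the lowest inhibitory concentration and the cloudiness comes back. Even in that species, labs report different results. For your vinegar organism, don't presume either that behavior or that more compound means more inhibition. Check it directly.

Make twofold dilutions giving about 8–512 µg/mL, with three wells per level, in your usual medium. Keep the solvent equal throughout, at a level your culture tolerates, and include untreated and solvent-only controls. Set up each concentration without bacteria too. These powders are yellow and dissolve badly, so you need to subtract their contribution to the reading.

Once the controls have grown, read every well. If a middle dose inhibits more than a high one, confirm the difference with colony counts. Keep a compound on your list if any level inhibits, and cross it off for 8–512 µg/mL only when the blank-corrected readings show normal growth at every step.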